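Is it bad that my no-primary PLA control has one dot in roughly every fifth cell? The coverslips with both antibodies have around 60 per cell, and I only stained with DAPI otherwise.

No, that's a very clean control. About 0.2 dots per cell against 60 is a 300-fold difference, and the occasional dot is normal because the probes sometimes land close together by chance. Keep your conditions as they are, use the same exposure and counting threshold for every coverslip, and report the control alongside the sample without subtracting it.

Leaving out both primaries only tests the probes and detection reagents. If you haven't already, include each primary paired with matched IgG from the other species in your next run, at the same concentrations, to check for nonspecific antibody binding. For publication, knockdown or knockout of one partner is the strongest evidence that the dots depend on your protein.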